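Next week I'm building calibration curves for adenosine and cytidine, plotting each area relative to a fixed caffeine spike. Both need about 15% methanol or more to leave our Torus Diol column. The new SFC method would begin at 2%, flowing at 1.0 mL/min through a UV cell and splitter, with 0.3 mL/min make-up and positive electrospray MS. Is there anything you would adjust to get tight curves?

Begin at about 10% methanol. From 2%, expect roughly 15% relative standard deviation (RSD) in caffeine's MS area despite make-up and stable retention, probably from spray pulsing. Every calibration ratio inherits that noise.

Support for the higher start is anecdotal, so inject one calibrator six times at each start. Compare caffeine and adenosine area RSDs in UV and MS; scatter in caffeine's MS signal alone implicates the MS end. If 10% shrinks it and the nucleosides remain resolved, build your curves there.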